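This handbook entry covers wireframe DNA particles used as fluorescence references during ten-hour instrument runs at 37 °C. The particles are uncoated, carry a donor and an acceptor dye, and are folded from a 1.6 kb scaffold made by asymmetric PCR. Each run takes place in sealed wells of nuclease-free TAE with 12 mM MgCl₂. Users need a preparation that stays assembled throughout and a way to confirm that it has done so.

Use the ordinary scaffold. Particles exposed to serum nucleases benefit from a scaffold made with 15–20% α-thio-dNTP, with higher shares harming folding before they stop PCR. These references sit in nuclease-free buffer, so there is no digestion to protect against.

1. Amplify with 200 µM of each normal dNTP, 1 µM excess primer and 20 nM limiting primer. The primer imbalance produces the single strand.
2. Gel-purify the scaffold, because double-stranded product will not fold as intended.
3. Anneal 20 nM scaffold with 200 nM of each staple in the run buffer. The excess helps fill every binding site.
4. Check assembly by gel and microscopy, since fluorescence reports only on the neighbourhood of the dyes.
5. Remove free staples and run matched donor-only wells alongside the references. Calculate E = 1 − I_DA/I_D from donor intensities with and without acceptor, which helps cancel lamp drift.
6. Accept the batch if E stays steady. If it falls, check for acceptor bleaching, buffer errors or contamination before changing the preparation.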